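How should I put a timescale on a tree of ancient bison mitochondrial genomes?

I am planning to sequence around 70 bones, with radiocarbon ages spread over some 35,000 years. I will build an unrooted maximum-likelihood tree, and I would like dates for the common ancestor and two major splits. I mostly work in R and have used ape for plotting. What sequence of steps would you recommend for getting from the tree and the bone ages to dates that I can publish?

The usual route is ape's rtt followed by node.dating, and its weakness is that root-to-tip regression can put the root in the wrong place. On simulated strict-clock trees from constant-size populations, that pipeline and TreeTime fail diagnostics roughly 20-40% of the time when they must find the root. With the true root they pass about as often as other tools, whereas the true rate does not rescue them. You could therefore reject a perfectly good clock. Those percentages need not hold for real bison, so treat this as a risk to check.

1. Convert the calibrated bone ages to dates that increase towards the present, and check which branch-length units your software expects.

2. Date the tree with BactDating, treedater or LSD, letting the program find the root. Under the same simulated conditions, these fail about 5% of the time or less. They differ from the regression pipelines in several ways, so use one whole before swapping any parts.

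3. Run both posterior predictive and residual checks, which DiagnoDating provides. Test residuals on posterior or pseudo-posterior trees, because a point estimate can be falsely rejected.

4. If you also want to use node.dating, run it once with the rtt root and once with a root fixed from step 2 or an outgroup. Keep all other settings the same. Compare the root positions, the diagnostics and your three dates, which may move a lot or hardly at all.

5. If only the rtt version fails, rooting is the likely problem, and the alternative root is the first thing to try. If both fail, the root could still be wrong, but look also at the clock model, population structure, temporal signal and any apparent recombination.

6. Check whether your oldest and youngest bones come from separate populations. When subgroups are sampled at different times, even BactDating can date the root too recently, with only the residual check objecting.

Use the fit from step 2 as your main analysis, and once it passes both checks, report its dates with their intervals and the diagnostics.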